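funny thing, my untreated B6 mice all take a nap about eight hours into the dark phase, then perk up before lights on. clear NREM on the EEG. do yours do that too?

I don't have mice of my own, but yes, that's classic B6 behavior, usually called the siesta. On a 12:12 cycle they are very active for the first part of the night, sleep around ZT20 to ZT22, then have another burst of waking before lights on. Yours are right on schedule.

It seems to reflect both sleep pressure built up during the long early waking period and a circadian signal that times the nap. Its prominence varies with strain and sex, and running wheels tend to sharpen the pattern by consolidating the earlier activity.

There's nothing to fix, but it is useful to know when planning experiments:

1. Plot the dark phase in hourly bins. A 12-hour total hides the nap, so a treatment that shifts it can look as though it did nothing. Look at individual mice too, because differences in timing flatten the group average.

2. Test sleep-promoting drugs early in the night. Dosing around lights off gives you the most room to see an increase, whereas a window that includes the siesta has the controls sleeping too. For wake-promoting drugs, the early light phase is usually best.

3. Keep behavioral tests and tissue collection out of that window if you want awake animals. Around ZT14 to ZT16 is a safer choice, since a mouse sampled at ZT20 may have just been asleep.

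4. Compare each mouse with its own baseline at the same clock time. Two or three undisturbed nights should show you its usual nap onset and length.

If you're curious, you can look for the sleep pressure component in the recordings you already have. NREM delta power should be high at the start of the nap, especially after a long stretch of waking, and fall as it goes on. The siesta also makes a handy check on the room: if it suddenly shifts or vanishes in every cage, look for a light timer fault or someone coming in.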